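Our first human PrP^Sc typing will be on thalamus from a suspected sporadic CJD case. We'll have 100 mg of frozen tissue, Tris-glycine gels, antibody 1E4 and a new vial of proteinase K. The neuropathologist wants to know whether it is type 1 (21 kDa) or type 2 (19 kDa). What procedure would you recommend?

You'll be inferring what something is from how far it travels, and molecules that travel together are easily counted as one. In engineered leaves, a native compound gets measured as the drug precursor taxadiene because they leave the chromatography column almost together.

Type 2 has such a companion. On thin but cautionary evidence, 1E4 can detect a 19 kDa band from type 1 or protease-sensitive abnormal PrP after 5–10 µg/ml enzyme. Too little digestion could therefore give you a smaller band and a false type 2.

Don't assign even a provisional type from those doses. Titrate through 0, 5, 10, 25, 50 and 100 µg/ml, for an hour at 37 °C, and confirm with 3F4. Report the band that remains above 25 µg/ml, usually at 50 or more, where type 1 and type 2 controls read correctly and non-CJD brain is blank.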